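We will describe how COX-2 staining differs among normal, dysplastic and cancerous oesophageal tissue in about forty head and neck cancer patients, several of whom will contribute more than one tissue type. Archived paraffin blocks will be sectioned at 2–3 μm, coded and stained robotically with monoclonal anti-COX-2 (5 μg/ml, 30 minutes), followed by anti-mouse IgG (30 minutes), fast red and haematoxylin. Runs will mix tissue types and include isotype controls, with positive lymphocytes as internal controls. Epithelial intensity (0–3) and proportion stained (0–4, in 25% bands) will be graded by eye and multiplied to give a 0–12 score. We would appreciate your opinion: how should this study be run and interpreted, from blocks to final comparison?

I recognise this intensity-times-proportion score from breast cancer receptor staining, where it relies on an identifiable cell population and reasonably comparable fixation. Does oesophageal tissue offer those? Its epithelium is easily identified, and cytoplasmic COX-2 can be graded, but normal squamous epithelium is layered and may stain mainly near the base. A higher score could therefore reflect staining spreading upwards as well as stronger staining. That is still a real difference, provided I use well-oriented, full-thickness epithelium and report both components.

Next I wonder about grading by eye, particularly since coding cannot hide malignant morphology. Readers may disagree by one grade, which can move the product by several points. However, a generally strict or generous reader shifts all tissue types together. Turning weak, focal staining scoring 1–2 into strong, widespread staining scoring 8–12 would take a much larger, tissue-specific bias. I would be cautious about one-point differences, but subjectivity is unlikely to create a clear contrast.

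Archived blocks also vary in fixation. Mixed robotic runs, positive lymphocytes and within-patient comparisons give reasonable protection, unless all cancers come from resections and all normal samples from biopsies, which is easily checked.

I would run the study as planned. Confirm diagnoses on adjacent H&E sections, cut fresh sections, standardise retrieval and alkaline phosphatase detection, and mount aqueously because fast red dissolves in alcohol. Repeat slides with failed controls, and have two readers score against reference images, reporting weighted kappa. Keep one score per tissue type per patient, show medians and distributions, and compare types with an ordinal mixed model including patient as a random effect, supported by paired Wilcoxon tests where pairs exist. I would interpret consistent differences as real, semiquantitative differences in COX-2 staining, without inferring fold changes in protein or proof that COX-2 drives progression.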